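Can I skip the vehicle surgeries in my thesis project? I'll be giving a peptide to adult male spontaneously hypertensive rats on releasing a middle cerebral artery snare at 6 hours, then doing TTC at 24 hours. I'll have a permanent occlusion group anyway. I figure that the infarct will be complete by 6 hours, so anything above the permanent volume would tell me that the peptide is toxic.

Keep the vehicle surgeries. Although release at 2 to 4 hours roughly matches permanent occlusion in these rats, release at 6 hours can give 24-hour infarcts about 1.5 times as large with no drug at all. This varies between labs, so check yours by randomizing rats to reopened vehicle and sham-released permanent groups, confirming reflow and measuring blind. If you see an excess, add an endpoint at 7 days or later before calling it extra tissue loss. Run the peptide alongside, and judge its toxicity against vehicle rats released at 6 hours.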